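Can preparing cells for a measurement change the answer? Macrophages fed a sugar bearing adamantane, a chemical handle for attaching partners, become more adhesive and migratory with no partner present. The handle probably activates them, by an unknown route.

Cultured heart cells stimulated to beat at one rate can lose genetic differences in beat duration, probably because the stimulus comes before their voltages diverge. Both preparations shift the baseline they were meant to reveal.

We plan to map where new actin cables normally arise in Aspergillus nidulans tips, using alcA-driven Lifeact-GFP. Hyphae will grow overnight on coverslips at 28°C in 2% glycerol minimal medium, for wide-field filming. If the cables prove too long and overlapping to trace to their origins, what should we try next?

The marker contacts the structure being mapped, so it may be reshaping it. Lifeact, like the handle, is active in its own right, and like the stimulus it changes the timing in every cell. Sharper optics would only resolve an artificial network.

Even on glycerol, alcA produces enough Lifeact to stabilise cables, roughly tripling their length and slowing elongation sixfold. As mapping requires some label, reduce it.

1. Grow and image in 2% threonine plus 0.01% glucose, which gives weaker expression than glycerol and near-normal dynamics.
2. Dispense the glucose accurately. Threonine alone produces stable meshes, while 0.1% glucose nearly extinguishes the signal.
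3. Increase glucose slightly if tangles persist, and begin mapping once cables are 2–5 µm long and grow at about 0.4–0.6 µm/s.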